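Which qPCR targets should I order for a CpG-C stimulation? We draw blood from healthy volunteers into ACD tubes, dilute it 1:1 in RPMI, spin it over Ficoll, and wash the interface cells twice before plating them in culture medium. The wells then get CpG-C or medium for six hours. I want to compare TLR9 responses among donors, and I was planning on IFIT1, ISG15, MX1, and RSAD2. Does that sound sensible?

Yes, order those four. The time to doubt an interferon panel is when an oligonucleotide goes directly into whole blood. After six hours in diluted ACD blood, CpG-C and ORN-8L can give mainly IL-1/NF-κB inflammation with no evident interferon signature, even though the small molecules R837 and R848 induce one there. Knowing the receptor is therefore not enough, and you need to match the chemistry and the matrix too.

Your Ficoll spin and washes settle the matter. You are stimulating isolated mononuclear cells (PBMCs), with the donor's plasma, the citrate, and most red cells and granulocytes removed. CpG-C induces interferon in that preparation, so you can run the standard experiment.

1. Count the cells, check viability, and plate the same number of live cells in every well. Keep the time from draw to plating similar among donors.

2. Titrate CpG-C over the supplier's recommended range with your first donors, and then fix one dose.

3. Give each donor an unstimulated well. Include R848 to show that the cells can make interferon and recombinant IFN-α to show that they can respond to it.

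4. Harvest at six hours, extract the RNA, treat it with DNase, and make cDNA. Run your targets alongside stable reference genes.

5. Subtract the reference Ct from the target Ct to get ΔCt. Subtract the same donor's unstimulated ΔCt to get ΔΔCt, and calculate fold change as 2^(−ΔΔCt).

6. Report the percentage of the four genes induced at least twofold. Keep the individual fold changes too, since they will distinguish donors who all reach 100%.

The whole-blood evidence is thin, and reports vary among labs. If you ever drop the isolation step, check the response in blood and PBMCs from the same people first. Your present protocol can go ahead with the panel you chose.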